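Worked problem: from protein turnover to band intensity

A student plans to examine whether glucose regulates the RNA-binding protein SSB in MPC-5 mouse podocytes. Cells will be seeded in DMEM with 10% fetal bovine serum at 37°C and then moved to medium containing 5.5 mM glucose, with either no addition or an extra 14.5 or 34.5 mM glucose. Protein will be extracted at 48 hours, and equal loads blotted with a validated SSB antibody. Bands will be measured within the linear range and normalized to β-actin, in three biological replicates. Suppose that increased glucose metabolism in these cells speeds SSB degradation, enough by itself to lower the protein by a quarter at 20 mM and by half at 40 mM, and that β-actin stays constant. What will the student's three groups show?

The obvious expectation is a stepwise fall in SSB. The three media contain 5.5, 20 and 40 mM glucose. With equal loading, constant β-actin and measurements in the linear range, band intensity follows protein abundance, so the normalized values should be about 1.00, 0.75 and 0.50.

Glucose is also a solute, however, and the groups are not osmotically matched. Could that disturb the pattern? The additions contribute about 14.5 and 34.5 mOsm/L to a medium of roughly 320 mOsm/L, increases of around 5% and 11%. These are mild compared with the extra 100 mOsm/L or more commonly used to provoke a strong hypertonic response. Cultured cells generally correct small volume changes within minutes to hours and have ample time to adapt over two days.

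To erase the predicted decline, this modest osmotic change would have to raise SSB by a third in the middle group and double it in the highest, just offsetting the faster degradation. Nothing here suggests such a large, specific response in an abundant RNA-binding protein. A small osmotic effect in either direction would shift the ratios slightly and leave their order intact. Matched mannitol groups would help the student demonstrate to others that glucose metabolism is responsible, but that mechanism is given in this problem, and omitting them does not change the bands.

The straightforward prediction therefore holds. SSB will be strongest at 5.5 mM, **about 75% of control at 20 mM and about 50% at 40 mM**, with even β-actin bands throughout. The three replicates will scatter around those values, and the halving will be easier to resolve than the smaller drop.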